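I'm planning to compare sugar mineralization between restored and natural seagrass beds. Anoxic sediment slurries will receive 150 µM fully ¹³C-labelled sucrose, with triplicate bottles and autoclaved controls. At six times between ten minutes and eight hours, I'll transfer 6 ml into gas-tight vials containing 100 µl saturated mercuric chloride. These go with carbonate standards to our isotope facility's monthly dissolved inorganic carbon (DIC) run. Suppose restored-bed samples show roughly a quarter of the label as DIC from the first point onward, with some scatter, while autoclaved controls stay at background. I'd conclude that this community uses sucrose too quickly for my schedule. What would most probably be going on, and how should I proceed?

A quarter of the label in ten minutes means about 450 µM of labelled carbon released, followed by nothing for eight hours. Rapid uptake is plausible, and fermentation could stall near that yield, since it leaves much of the carbon in acetate and other products. But in a community that active, I'd expect sulfate reducers to keep the DIC climbing. A flat line makes me wonder whether all the samples really had much the same incubation time.

Could it be label contamination or chemical breakdown? Either should also appear in the autoclaved controls. Those controls were dead before they reached the vials, though, whereas the live samples depend on mercury to stop them and then wait up to a month. So the controls say nothing about whether the stop works.

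Your addition gives roughly 4 to 5 mM mercury, which is ample for water. An anoxic seagrass slurry, however, carries dissolved sulfide, iron sulfides and organic matter, which together could bind that much. Surviving cells would then ferment sucrose during storage, bringing every time point to a similar endpoint. Restored and natural sediments may also bind different amounts of mercury, so a preservation difference could pass for an ecological one.

I think continued metabolism in the vials is the most probable explanation, although these data alone can't exclude fast uptake. Keep your schedule for now and change the stop: at each time, filter promptly through 0.2 µm, with minimal air contact, into the mercury vials, leaving no headspace. Before the full comparison, run a true time zero for both beds, adding labelled sucrose to already poisoned slurry and to poisoned filtrate, then storing both for the usual delay. Labelled DIC in the slurry alone would confirm the failed kill. I'd shorten the schedule only if filtered samples still plateau by ten minutes.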